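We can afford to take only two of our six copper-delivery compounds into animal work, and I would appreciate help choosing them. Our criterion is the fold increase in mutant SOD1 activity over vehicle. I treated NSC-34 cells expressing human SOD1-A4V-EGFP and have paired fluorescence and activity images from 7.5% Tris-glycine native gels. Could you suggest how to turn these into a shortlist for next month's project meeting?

Those images cannot yet support a shortlist. Endogenous mouse SOD1 runs so near the EGFP fusion on these gels that densitometry mixes their activities, although the fluorescence looks clean. A compound that delivers copper to the mouse enzyme could therefore appear to rescue A4V. The size of this error is unknown, so I would spend the month as follows.

First, move A4V, wild type, and inactive G85R into a tdTomato vector, which gives enough separation to quantify. Your EGFP constructs remain useful for imaging and denaturing immunoblots.

Next, pool and replate each transfection after six hours, then apply vehicle, each compound, or 0.5 µM CuATSM as a positive control. Treat untransfected cells too.

Harvest at about 48 hours, then scan and stain each gel. Even after treatment, the untransfected and G85R lanes should show no clearing at fusion positions. Adjust the run if host clearing intrudes.

Finally, at a linear loading, divide background-subtracted fusion clearing by fluorescence for the same species, normalize to wild type, and rank the compounds by gain over vehicle.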